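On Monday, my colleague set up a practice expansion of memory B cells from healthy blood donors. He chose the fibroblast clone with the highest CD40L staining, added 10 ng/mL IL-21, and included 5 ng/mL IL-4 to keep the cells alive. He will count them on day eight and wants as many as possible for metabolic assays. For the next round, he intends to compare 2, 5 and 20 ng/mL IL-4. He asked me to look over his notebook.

Add a condition with no IL-4, and make it the default recipe. With CD40L feeders and IL-21, this supposed survival factor can lower both viability and yield, even at 1 ng/mL. All three proposed doses exceed that, so they could look alike while all falling well short of IL-21 alone. His choice of clone raises the stakes, because high CD40L makes the IL-4 penalty larger. Once IL-4 is gone, that same clone should serve him well.

For the next plate, he should hold IL-21 at 10 ng/mL and run zero and 5 ng/mL IL-4 on both his clone and a weaker one, in randomised replicate wells from several donors. He should record live B cells per well as well as percentage viability, and compare the clones separately in each medium. That check matters because the pattern has not been established across many feeder lines.

His metabolic assays do not call for IgE. If that changes, he should expect better first-week growth with IL-4 on plentiful, weakly expressing feeders.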